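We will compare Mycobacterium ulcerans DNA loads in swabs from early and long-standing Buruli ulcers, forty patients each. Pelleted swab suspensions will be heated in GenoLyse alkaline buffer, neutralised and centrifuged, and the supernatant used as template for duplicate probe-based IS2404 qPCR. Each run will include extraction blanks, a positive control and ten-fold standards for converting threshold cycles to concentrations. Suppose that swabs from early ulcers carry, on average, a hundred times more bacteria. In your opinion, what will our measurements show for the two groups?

I'll follow the DNA from the swab onwards. Some bacilli stay in the fibres, and pelleting discards free DNA and any clumps that fail to sediment. Hot alkali then opens most of the pelleted cells, leaving single-stranded DNA in the supernatant, where it remains a good template after neutralisation. Some stays with the debris, and only a fraction enters each well. Could old ulcers lose a different share? Perhaps they contain more free DNA from dead bacteria, but losing that would slightly widen the gap. Otherwise, I expect similar proportional losses, and roughly two hundred IS2404 copies per genome keep even sparse samples detectable.

I also wonder about haem and other inhibitors travelling with the DNA, since there is no column and a separate positive control would not reveal them. However, pelleting removes much of the soluble material, the final spin removes debris, and the reaction dilutes what remains. To erase the difference, inhibition would have to delay early-ulcer samples selectively by six or seven cycles. An occasional bloody or purulent swab may amplify late or fail, which a spike or tenfold dilution would expose, but I see no reason for such a large bias across one group.

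I therefore expect clearly higher IS2404 concentrations in early ulcers, by roughly a hundredfold, corresponding to threshold cycles about 6.6 lower at good amplification efficiency. Individual patients will scatter widely and the groups may overlap, with the weakest long-standing ulcers near or below detection, but the measurements should reflect the real difference.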